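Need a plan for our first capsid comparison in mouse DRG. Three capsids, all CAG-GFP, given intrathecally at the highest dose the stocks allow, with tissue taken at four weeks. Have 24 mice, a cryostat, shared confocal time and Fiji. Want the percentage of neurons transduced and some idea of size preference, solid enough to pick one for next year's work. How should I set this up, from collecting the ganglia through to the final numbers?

I'd use seven mice per capsid and three vehicle controls, with one change: match doses to the weakest stock, titered side by side. Otherwise you confound capsid with dose. High CAG-GFP expression can also injure neurons, so with ample stocks, run two doses with four mice each and use untreated tissue as controls.

1. Randomize, balance sexes and code the samples.
2. Perfuse with 4% paraformaldehyde, collect both sides of L3 to L5, postfix for two hours, and cryoprotect overnight in 30% sucrose.
3. Cut 12 to 14 µm sections, sampling every fifth and freezing the spares.
4. Stain for GFP, HuC/D and DAPI, plus ATF3 and H&E on adjacent sections. NeuroTrace is cheaper but can miss intensely green neurons, which could understate your strongest capsid.
5. Image whole sections at 20x with fixed, nonsaturating settings.
6. In Fiji, outline at least 500 nucleated neurons per mouse with GFP hidden, then check for missed green neurons, since injury may weaken HuC/D too. Add these to both the positive and total counts. Set positivity above the controls' 99th percentile.
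7. Report percent positive overall and within diameter bins, such as under 20, 20 to 30 and over 30 µm. Compare capsids by ANOVA, with each mouse as one replicate.

Define failed injections before unblinding, and score the H&E for satellite cell nodules replacing neurons. Where these occur, your percentages describe only surviving neurons. Pick the capsid that consistently labels your target sizes without raised ATF3 or neuron loss.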